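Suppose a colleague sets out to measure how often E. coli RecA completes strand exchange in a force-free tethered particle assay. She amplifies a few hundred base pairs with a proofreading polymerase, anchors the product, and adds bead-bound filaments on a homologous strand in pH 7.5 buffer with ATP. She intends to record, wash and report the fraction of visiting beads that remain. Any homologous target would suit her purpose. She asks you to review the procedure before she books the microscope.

The main change is to the target. Her PCR product is blunt, and short blunt targets give about a third as many stable tethers as tailed ones at pH 6.5. For pH 7.5 the guide is bench experience, which says to expect almost none. She could have good filaments and still see little beyond background. Since she isn't studying initiation within intact duplex, she should proceed as follows.

1. Design a 5′-digoxigenin anchor strand complementary to the 5′-biotin invading strand. Choose an outgoing strand that pairs with the anchor's middle and leaves 35–40 nucleotides exposed at both ends.
2. Amplify each strand with a 5′-phosphorylated primer for its unwanted partner. Digest 10 µg with 50 U lambda exonuclease in 100 µL for 3–4 hours at 37°C.
3. Gel-purify the strands, anneal the anchor and outgoing strands, and gel-purify again. Apply the target below 1 nM to a BSA-blocked anti-digoxigenin surface.
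4. Preform filaments for 30 minutes at 37°C in pH 7.5 Tris with 2 µM RecA, 0.5–1 nM invading strand, 300 pM streptavidin beads (200 nm), 10 mM magnesium acetate, 2 mM ATP and ATP regeneration.
5. Add them to the chamber, record for 15 minutes, and wash without RecA or nucleotide. Divide wash-resistant tethers by all encounters lasting over 200 ms. Expect roughly 10–20%.
6. Repeat without RecA. Background should be 1–3%, and if it is high, she should repurify the target.
7. Compare each survivor's Brownian motion with a full-duplex standard. About two thirds should match, so reporting every remaining bead as a completed exchange would overcount.

She should order primers for the two-tailed target now, and report both the stable tether efficiency and the fraction confirmed as products.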